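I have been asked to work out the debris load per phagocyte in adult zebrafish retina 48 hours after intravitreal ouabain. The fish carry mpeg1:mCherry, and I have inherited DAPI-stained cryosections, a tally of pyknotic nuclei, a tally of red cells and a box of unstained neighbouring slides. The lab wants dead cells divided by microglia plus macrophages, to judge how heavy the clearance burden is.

A red cell enters that tally only if it contains enough reporter to see. Essentially every leukocyte does in healthy retina, but at 48 hours many apparent macrophages do not, perhaps because recruits express it slowly or activated cells turn it down. My denominator would be too small, inflating the burden. The gap has not been quantified, so I cannot borrow a correction.

I will stain spare slides with rabbit anti-zebrafish L-plastin, a far-red secondary and DAPI. In three or four non-adjacent sections per fish, I will count every intact nucleus surrounded by L-plastin, red or not. Engulfed pyknotic nuclei do not count as phagocytes. I will recount the debris in the same regions and divide by this new total.

L-plastin also labels other leukocytes, so neighbouring sections get Mpx and H&E staining. If neutrophils are rare and irregular, vacuolated, debris-laden cells dominate, my denominator is a fair approximation. Otherwise I will subtract neutrophils. I will also record the fraction lacking mCherry, to see what the original tally missed.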